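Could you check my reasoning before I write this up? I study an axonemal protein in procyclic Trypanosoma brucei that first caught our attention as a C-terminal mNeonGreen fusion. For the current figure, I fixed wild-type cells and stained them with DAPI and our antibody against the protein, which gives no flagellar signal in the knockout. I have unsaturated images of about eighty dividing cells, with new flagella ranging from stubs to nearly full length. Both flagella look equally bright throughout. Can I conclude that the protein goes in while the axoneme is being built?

Yes, provided the measurements bear out what you see.

Equal brightness can mislead when the signal comes from a tagged protein. Standard C-terminal tagging replaces the 3′ untranslated region, which often regulates expression in trypanosomes, and the tag may also disturb protein interactions. A protein that normally arrives late can then appear in growing flagella while still localising correctly. Your images, however, show antibody staining of wild-type cells. The gene and protein are unaltered, and there is no fluorescent protein that needs time to mature. The earlier fusion contributes nothing to this figure, so you can make the ordinary comparison.

1. Use the DAPI channel to pick cells with two kinetoplasts and one nucleus, and add earlier and later cells in which two flagella are distinct. The flagellum with the more posterior base is the new one.
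2. Trace both flagella with the same line width and record their lengths. Use a transmitted-light image to find the tips where possible, so that the staining does not define its own extent.
3. Measure intensity along stretches where the flagella do not overlap. Subtract local background and divide by the length measured. Set aside cells in which both signals are barely above background.
4. Divide the new flagellum's value by the old flagellum's within each cell. This cancels much of the variation in staining between cells.
5. Plot that ratio against new flagellum length. Values close to one from short to long flagella mean that the protein keeps pace with construction.

If the plot is flat and near one, write: "In wild-type cells, staining per unit length was similar in old and new flagella throughout growth, supporting incorporation during axoneme assembly." Your knockout already establishes that the flagellar staining is specific, and you need no additional cell lines for this conclusion.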